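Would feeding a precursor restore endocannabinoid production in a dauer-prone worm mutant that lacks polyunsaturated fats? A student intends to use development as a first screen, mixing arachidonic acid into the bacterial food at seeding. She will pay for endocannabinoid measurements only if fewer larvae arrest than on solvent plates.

**Would unchanged arrest justify dropping the project?** No. In daf-7;fat-3 C. elegans fed this way at 50 µM, free arachidonic acid produces no detectable rescue, yet its methyl ester reduces dauers.

**What does that imply for her mutant?** She should anticipate the same false negative and check for it, or she could abandon a useful precursor without ever measuring its products.

**Which screen should guide her spending?** She should mix 50 µM methyl arachidonate into the bacteria immediately before seeding and compare arrest against matched solvent plates.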